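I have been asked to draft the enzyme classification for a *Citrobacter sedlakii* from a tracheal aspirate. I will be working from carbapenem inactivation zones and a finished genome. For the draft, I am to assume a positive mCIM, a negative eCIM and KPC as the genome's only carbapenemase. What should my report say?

The species makes me pause, because meropenem-susceptible strains with extra SED-1 gene copies can be positive in both tests despite lacking a metallo-β-lactamase. If I faced a positive eCIM with no gene to explain it, I would leave the class open and keep precautions during further work.

Here, though, the eCIM is negative, so I have no metallo-enzyme signal to question. KPC is a true serine carbapenemase and accounts for the positive mCIM. EDTA does not inhibit it, which fits the negative eCIM. The genome and the plates would be telling me the same thing.

That leaves my routine checks. I will make sure that the controls pass, that the sequence and plates belong to the same isolate, and that EDTA adds less than 5 mm to the zone. An imipenem-relebactam comparison or an inoculum series would not change the classification, so I will order neither.

I will report a serine carbapenemase producer, KPC type, attach the measured susceptibilities and send the usual infection control notification.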